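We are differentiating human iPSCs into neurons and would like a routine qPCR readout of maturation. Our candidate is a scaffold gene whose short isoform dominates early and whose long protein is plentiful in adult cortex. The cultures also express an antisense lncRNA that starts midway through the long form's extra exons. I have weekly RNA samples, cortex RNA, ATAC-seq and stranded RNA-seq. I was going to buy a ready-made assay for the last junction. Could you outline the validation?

Hold the order until you have settled the assay's position. The lncRNA's promoter may also launch a sense transcript, with an unlisted first exon spliced to all the scaffold exons beyond it. A last-junction assay would then make immature cultures look mature. Strand-specific reverse transcription offers no protection, because both templates are sense RNAs. The evidence for this comes from triadin in mouse heart, so your locus needs its own examination.

1. Find the short isoform's last exon and the ATAC peak at the lncRNA's 5′ end. Record coordinates, as exon numbers differ between databases.
2. In early and late cultures, look beside that peak for renewed sense coverage and a novel exon splicing into the gene. If you find them, no subsequent exon is unique to the long form.
3. Choose an assay whose forward primer lies upstream of the peak, in the scaffold gene's direction. This is the essential requirement. Ideally, put the reverse primer in a host exon beyond the peak, which excludes the short form and shows that transcription passed the internal promoter.
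4. Place the probe across the splice junction, because antisense transcription may extend beyond its annotated end.
5. Measure the time course with this assay and an inexpensive distal pair. Obtain each amplification factor E from a dilution series, then calculate Q = E^(Cq of cortex − Cq of culture). A distal Q well above the upstream Q suggests an internal start. Cortex could use that promoter too, so agreement alone does not exclude one.
6. Confirm a suspected start with a primer in the novel exon or by 5′ RACE.
7. Check protein size on a western blot, since intermediate isoforms may share your junction.

Adopt the upstream assay, normalized to stable reference genes. The ready-made one is acceptable if no internal sense RNA appears at any stage.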